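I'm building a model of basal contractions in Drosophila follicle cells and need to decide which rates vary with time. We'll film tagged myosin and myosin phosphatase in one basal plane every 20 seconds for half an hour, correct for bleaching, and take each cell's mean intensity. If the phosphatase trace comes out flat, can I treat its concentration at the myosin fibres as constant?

Slow sampling is the usual worry, but 20-second frames easily resolve pulses lasting several minutes. My concern is that one number stands for areas that may behave differently. Whenever unlike parts are merged, a strong response in one can vanish among the rest. Plant pathologists meet this when a resistance gene relieves yellowing but not leaf curling, and the overall disease score hardly improves.

Your parts are the myosin patch and the surface around it. If one gains what the other loses, the mean stays level, and your model would omit a real oscillation.

So no, you can't. In these cells phosphatase does shift toward the myosin patch with each pulse, while its basal total barely changes. Using the time-averaged myosin image alone, place a small square on the brightest medial patch, clear of junctions, and keep it fixed relative to the cell. Plot phosphatase there beside the whole-cell mean. If only the square oscillates, model a constant pool that moves within the basal surface.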